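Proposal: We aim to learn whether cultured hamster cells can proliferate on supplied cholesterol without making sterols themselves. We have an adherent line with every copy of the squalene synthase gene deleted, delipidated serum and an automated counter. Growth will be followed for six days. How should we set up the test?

Review: The natural design is an add-back, which assumes that the pathway stays shut while its product is supplied. If the supplement reopens it, renewed synthesis can pass for successful replacement. This is why cells given 25-hydroxycholesterol plus cholesterol need their SREBP-2 target genes measured: the repressed transcripts can return.

Reopening, however, requires an intact pathway. Your line has no gene for squalene synthase, so no change in regulation can restart sterol synthesis.

A plain add-back will do. Seed equal numbers in delipidated medium with carrier alone or a range of cholesterol doses, and count viable cells every two days. Sustained growth with cholesterol would show that the external supply suffices.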